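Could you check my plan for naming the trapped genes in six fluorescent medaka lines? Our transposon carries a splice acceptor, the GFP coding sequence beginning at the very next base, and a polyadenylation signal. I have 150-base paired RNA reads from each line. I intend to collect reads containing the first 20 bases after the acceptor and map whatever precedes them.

Searching for the bases just after the designed acceptor can fail when they belong to a linker or internal ribosome entry site, because splicing to a cryptic acceptor nearer the reporter removes them while fluorescence persists. Your GFP begins immediately after the acceptor, so your query already lies in the reporter's coding sequence.

Go ahead as planned. Check that the query has no genomic match, search both orientations, and require the mate to match GFP. Map the upstream sequence, which should end at a host splice donor, and confirm each insertion by genomic PCR.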